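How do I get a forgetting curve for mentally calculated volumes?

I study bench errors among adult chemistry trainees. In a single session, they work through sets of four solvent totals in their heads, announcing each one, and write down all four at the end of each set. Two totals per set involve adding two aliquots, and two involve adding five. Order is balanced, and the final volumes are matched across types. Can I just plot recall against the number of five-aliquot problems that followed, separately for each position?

Split that plot by the length of the problem that produced each volume as well. With exactly two long problems per set, volumes followed by more long problems are more often from short ones. If those are easier to remember, your curve will flatten or even rise. Balancing order and matching volumes will not prevent this.

Children tend to recall multi-step answers worse, possibly because subtotals compete. It is uncertain whether adults do, so measure that cost in your trainees.

Count a written volume as correct when it matches the announced one. Compare delays only at the same position and own length, which restricts you to the middle two positions. Fit logit(P correct) = trainee intercept + position + b × own problem long + d × later long problems, with position as a factor. A negative b indicates the cost, and d estimates forgetting from time and interference together. If d shrinks or turns positive without b, your original plot was probably hiding forgetting. Check both positions before pooling.

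Next time, choose each problem's length by coin toss, so that the effects of earlier problems can be separated too.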